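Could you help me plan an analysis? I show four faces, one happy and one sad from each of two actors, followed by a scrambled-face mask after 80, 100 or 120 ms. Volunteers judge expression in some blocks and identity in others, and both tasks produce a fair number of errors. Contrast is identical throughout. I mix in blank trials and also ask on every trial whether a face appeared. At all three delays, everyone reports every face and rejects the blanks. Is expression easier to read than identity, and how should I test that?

You can use an ordinary within-person comparison. I would hesitate if the mask sometimes erased particular faces, say the two sad ones. Volunteers could then answer "sad" whenever nothing appeared, raising their expression scores without helping their identity scores. Your volunteers detect every face at every delay and reject the blanks, so there are no unseen faces to guess about in that way. Keep your contrast and mask as they are.

First, set the blanks aside and calculate each volunteer's proportion correct for each task and delay. Plot these to see where both tasks lie between chance and ceiling.

Next, fit a mixed-effects logistic regression to the trial outcomes, with task, delay and their interaction as predictors. Let the intercept and task effect vary by volunteer, and include block order to allow for practice.

Finally, report the estimated accuracy difference at each delay with its confidence interval. A reliable advantage for expression means that it is easier to discriminate in these four photographs. You would need more actors to extend that conclusion to faces generally.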